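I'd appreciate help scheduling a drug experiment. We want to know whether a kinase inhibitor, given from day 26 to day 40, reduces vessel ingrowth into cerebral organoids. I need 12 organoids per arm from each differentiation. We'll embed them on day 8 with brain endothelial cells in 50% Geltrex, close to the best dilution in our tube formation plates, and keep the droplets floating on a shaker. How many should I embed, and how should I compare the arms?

Change to 80% Geltrex before calculating numbers. Droplets are already fragile at 60%, so at 50% you risk losing much of your material and giving the remaining organoids uneven endothelial doses. Poor tube formation at 80% is no reason to avoid it. The gel only holds the cells until it degrades, after which they spread over the organoid and grow inward.

Combine 20 µL of Geltrex with 5 µL of cells at 10 million per mL for each organoid, on ice. Set for 30 minutes at 37°C, rinse off gently and allow three static days before shaking, with 50 ng/mL VEGF in the medium.

Dependable breakage rates aren't available and lots differ, so pilot 80% alongside neighboring concentrations at the same cell dose. Count survivors, follow droplet area and section for CD31 at days 26 and 40. Go softer only if ingrowth is inadequate and those droplets stay intact.

Then embed 24 divided by the usable fraction, rounded up, per differentiation. Randomize wells to drug or vehicle on day 26, measure CD31-positive depth blind, and compare arms within each differentiation. Report this as ingrowth, since staining does not demonstrate perfusion or a tight barrier.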